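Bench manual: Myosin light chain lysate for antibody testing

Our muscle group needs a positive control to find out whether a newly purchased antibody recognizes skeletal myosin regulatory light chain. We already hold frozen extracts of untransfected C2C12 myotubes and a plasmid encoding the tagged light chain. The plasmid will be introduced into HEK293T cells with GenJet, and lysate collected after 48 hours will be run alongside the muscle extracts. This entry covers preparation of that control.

The usual approach is to follow the supplier's directions, whose suspension step has the flaw of hindering C2C12 differentiation. When transfected cells must form myotubes, we instead treat an intact, nearly confluent monolayer and differentiate it that day.

1. Identify the cells receiving DNA. Here they are HEK293T cells, which have no need to fuse, and the myotube extracts are already made.
2. Use the standard GenJet directions for that line, since the concern does not apply.
3. Collect at 48 hours, including a mock-transfected dish to reveal nonspecific antibody binding.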